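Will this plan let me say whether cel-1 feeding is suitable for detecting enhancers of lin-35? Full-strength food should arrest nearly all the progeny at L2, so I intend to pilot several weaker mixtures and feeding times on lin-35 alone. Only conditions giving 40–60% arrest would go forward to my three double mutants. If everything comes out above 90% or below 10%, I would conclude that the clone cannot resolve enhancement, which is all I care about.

No, your cutoff would discard a working assay. A 2:1 mixture of OD600-matched cel-1 and vector cultures, fed to adult mothers for 24 hours at 20°C, arrests only about 5% of lin-35 progeny, yet roughly half of lin-35; hpl-2 or lin-35 lin-61 progeny. Copy the mixture and schedule together, since the brief, late feeding may account for much of the weakening. For your pilot, compare 100%, 67%, 25% and vector on one schedule before choosing fine or wide steps. Drop the 40–60% rule and run the doubles beside their single mutants at the low baseline.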